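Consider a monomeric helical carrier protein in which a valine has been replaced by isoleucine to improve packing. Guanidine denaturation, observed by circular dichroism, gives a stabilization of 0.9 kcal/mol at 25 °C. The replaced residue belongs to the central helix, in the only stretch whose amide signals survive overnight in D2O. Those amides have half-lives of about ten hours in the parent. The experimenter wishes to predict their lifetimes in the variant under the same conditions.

Always locate a substitution before converting its energy into a rate. When it strengthens an independently fraying helix, ellipticity can register a substantial gain that the slowest amides scarcely share. Here, however, overnight survival places the altered stretch within the last structure to open, and the ordinary conversion is appropriate.

Under EX2 conditions, where refolding outruns chemical exchange, half-lives increase by exp(ΔΔG/RT). With RT equal to 0.592 kcal/mol, the factor is about 4.6. Expect half-lives near 46 hours, and sample the variant from roughly half a day to six days.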